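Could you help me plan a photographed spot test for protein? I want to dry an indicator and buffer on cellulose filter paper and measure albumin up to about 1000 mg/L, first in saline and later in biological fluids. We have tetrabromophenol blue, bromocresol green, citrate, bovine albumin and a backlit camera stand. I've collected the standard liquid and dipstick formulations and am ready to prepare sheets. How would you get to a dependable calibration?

Set your starting buffer about one pH unit above those formulations: pH 4 for tetrabromophenol blue and pH 5 for bromocresol green. The conventional acidity keeps blanks yellow, but on paper it can make the calibration two to three times shallower. Why is still uncertain, though the wetted spot's pH may differ from the stock's, particularly where dye outweighs buffer.

Prepare tetrabromophenol blue at 5–10 mM with 100–250 mM citrate, drying them separately for better sensitivity. For bromocresol green, use 2.5 mM dye in 10 mM citrate.

Next, in a single session, calibrate in triplicate at the starting pH and one unit above and below. Photograph after 15 minutes and fit red intensity against concentration. Judge each condition by its slope, linear range and detection limit, which is 3.3 times the standard deviation of the intercept divided by the absolute slope. Never discard one just for its blank colour. Going higher still may shorten the linear range or reduce the slope.

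Then adjust buffer concentration. With bromocresol green, expect to lose about a third of the slope by 50 mM and to lose linearity around 100 mM. With tetrabromophenol blue, dropping from 500 to 10 mM can roughly double sensitivity, at the expense of the top of the range. Revisit pH after any large change.

Finally, compare standards in saline with standards in your actual fluid. A buffered sample can overpower the dried citrate and read falsely high. For tetrabromophenol blue in urine-like samples, 250 mM at pH 4 may be inadequate, so try either 500 mM at pH 4 or a return to pH 3. Verify accuracy by spiking samples with known albumin.

These values come from one laboratory using bovine albumin, and slopes can vary twofold between series, so trust your side-by-side comparisons. Don't assume the shift carries over to other supports or to chemistries such as pyrogallol red–molybdate.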